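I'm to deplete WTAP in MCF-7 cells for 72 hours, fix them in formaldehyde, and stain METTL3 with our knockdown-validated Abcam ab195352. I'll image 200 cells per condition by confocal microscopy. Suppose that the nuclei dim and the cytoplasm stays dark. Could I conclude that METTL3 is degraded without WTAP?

That would mean reading an absence from one probe, just after changing the target's partners. A probe reports only the sites it can reach, so covered material looks like missing material. Amyloid researchers meet this when fibrils grown with an amphipol polymer barely light up the dye thioflavin T, possibly because the polymer coats them.

My equivalent of those fibrils would be cytoplasmic METTL3, perhaps hidden by partners or folding. I would see protein leave the nucleus, miss its arrival, and call relocation degradation.

And ab195352 is known to miss most cytoplasmic METTL3 in immunofluorescence, although it detects both pools on blots. Knockdown validation shows only that the visible signal is specific. So I couldn't draw that conclusion. I'll stain with Proteintech 15073-1-AP, titrated against METTL3-depleted cells, and blot whole-cell, nuclear and cytoplasmic lysates with purity markers. I'll also express tagged METTL3 in cells depleted of their own. If the protein moves, the antibody, the fractions and the tag should all show a cytoplasmic gain.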